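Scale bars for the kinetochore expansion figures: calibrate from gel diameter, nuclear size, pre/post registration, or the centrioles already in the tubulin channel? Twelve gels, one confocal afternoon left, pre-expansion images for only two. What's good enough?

Gel diameter is good enough for scale bars, provided each gel gets its own factor and the two registrations agree with it to within about 5 to 10%. I'd use centrioles as a cross-check and skip nuclear size, which varies too much with cell cycle and preparation.

I'd spend the afternoon this way:

- Measure all twelve gels beforehand, fully expanded in fresh water, and divide by their casting diameters.
- Reimage three to five cells in each gel with pre-expansion images. Register later using only rotation, translation and uniform scaling, ideally on kinetochore positions.
- Collect missing figure images, then five to ten mature centrioles per gel wherever existing stacks lack them. Tubulin diameter should come out around 190 to 200 nm peak to peak, depending on labelling, so consistency between gels matters most.

If both registrations show the same offset from the ruler, I'd apply that correction to all identically prepared gels. For trimmed gels or outliers, the fallback is centriole width, calibrated against the registered pair.

The legend should say that bars show pre-expansion dimensions, with the method and range of factors. Distances within kinetochores remain estimates, because dense complexes can expand less than their surroundings.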